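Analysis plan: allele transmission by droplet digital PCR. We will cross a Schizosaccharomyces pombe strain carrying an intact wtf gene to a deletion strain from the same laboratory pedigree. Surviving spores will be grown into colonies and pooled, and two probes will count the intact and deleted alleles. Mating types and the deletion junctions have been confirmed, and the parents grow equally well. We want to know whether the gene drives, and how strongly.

A hasty reading would take equal droplet counts to mean an inactive gene, although a suppressed driver can give the same counts. During an ordinary cross, gene conversion can copy driver sequence into a paralog and make it an antidote. Neither the pedigree nor our probes would reveal this.

Before mating, we will therefore do the following.

1. We will rank the other wtf genes by protein similarity to the target's poison, putting close antidote-only genes first.
2. We will amplify these genes and the target locus from both actual parents, using unique flanking primers, and Sanger-sequence them completely.
3. We will align each allele to its reference, the other parent's allele and the driver, examining last exons, repeat counts and C-terminal residues.
4. We will replace any suspect stock with a verified one, or delete the suspect locus in both parents.

Such conversion has been traced only once in the laboratory, and similarity does not prove suppression, so we will compare crosses with and without any suspect allele. From a suppressor-free cross with intact-allele fraction T, we will report killing as k = 2 − 1/T.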